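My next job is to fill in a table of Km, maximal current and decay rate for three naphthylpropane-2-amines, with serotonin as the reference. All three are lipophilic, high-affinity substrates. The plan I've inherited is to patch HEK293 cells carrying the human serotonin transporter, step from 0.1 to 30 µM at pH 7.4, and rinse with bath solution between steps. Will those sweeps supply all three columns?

The decay column worries me most. These compounds can rebind during a rinse, which looks just like slow release. The other columns are vulnerable too, since currents at pH 7.4 can be small and curves bell-shaped. Findings differ among labs, so I'll look for both effects in my first cells.

If the curves turn down or the current rebounds, I'll try pH 5.5 outside, with 10 mM MES in place of HEPES and the pipette still at 7.2. I'll adopt it provided the curves improve and serotonin's response holds up, noting that Km can roughly double.

Acid won't stop rebinding. For decay, I need high internal potassium and a jump into 100 µM cocaine at pH 5.5, complete within 100 ms. I'll test each amine near saturation and tenfold higher, treat serotonin likewise, and fit single exponentials. Matching serotonin would give only a minimum inward-facing off-rate. A surviving tail would send me back to check concentration, pH and blocker speed.

Wherever cocaine removes the tail, I'll tabulate the rate in cocaine, with its ionic conditions.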